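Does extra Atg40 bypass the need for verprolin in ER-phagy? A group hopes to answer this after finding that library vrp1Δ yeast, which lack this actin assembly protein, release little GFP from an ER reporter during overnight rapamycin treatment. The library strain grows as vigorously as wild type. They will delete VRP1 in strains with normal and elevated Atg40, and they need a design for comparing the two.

The design follows from the library strain's history. Losing verprolin impairs growth, and passaging favors suppressors, which can restore fitness without restoring ER-phagy. Vigorous growth therefore suggests suppression, without proving it. New deletions lack that protection, so expect overnight death to obscure any bypass. Check their temperature sensitivity and survival first.

Avoiding chronic damage requires acute loss, so give degron-tagged Vrp1 strains 250 µM auxin for 90 minutes and confirm depletion. Acute loss can still kill overnight, so compare Atg11–Atg40 colocalization after zero and three hours of rapamycin. This tests bypass of the early step only.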